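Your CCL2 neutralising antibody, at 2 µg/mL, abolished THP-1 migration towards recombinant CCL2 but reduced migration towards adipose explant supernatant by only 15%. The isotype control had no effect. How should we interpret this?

Most likely CCL2 accounts for only a small part of the activity. Adipose explants release several monocyte attractants, including CCL5, CCL7, CXCL12, complement fragments and leukotriene B4, so blocking one often does little. The 15% may also be within assay variation unless it holds across donors.

The main alternative is that the antibody was overwhelmed, since explants can release far more CCL2 than a typical recombinant control contains. Measure it by ELISA, then test the antibody against that concentration of recombinant protein. Also try 2, 10 and 20 µg/mL, with matched isotype and a 30 to 60 minute preincubation, against supernatant diluted 1:3, 1:10 and 1:30. Dilution matters because a saturated migration response can hide a real contribution.

If inhibition rises substantially, the first experiment underestimated CCL2. If it stays near 15% while the matched recombinant dose is fully blocked, CCL2 is largely dispensable in this mixture. Immunodepletion, confirmed by ELISA, would settle an ambiguous result.

To find the remaining activity, I would try a CCR2 antagonist, where greater inhibition would implicate other CCR2 ligands, and pertussis toxin pretreatment (100 ng/mL overnight), which blocks most chemoattractant receptor signalling. Include wells with supernatant on both sides of the membrane, to check that you are measuring directed migration rather than increased motility.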